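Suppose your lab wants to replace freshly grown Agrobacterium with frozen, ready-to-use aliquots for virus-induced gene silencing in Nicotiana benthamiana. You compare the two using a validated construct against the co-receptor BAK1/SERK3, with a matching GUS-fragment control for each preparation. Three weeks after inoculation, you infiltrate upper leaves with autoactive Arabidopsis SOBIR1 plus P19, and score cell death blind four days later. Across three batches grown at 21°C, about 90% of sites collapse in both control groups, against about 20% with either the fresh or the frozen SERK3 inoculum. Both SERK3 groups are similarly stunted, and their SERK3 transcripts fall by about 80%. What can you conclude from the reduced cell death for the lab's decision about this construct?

The decision is whether frozen aliquots can replace fresh cultures for this already validated construct. Collapse falls from about 90% to about 20% with either preparation, across three batches scored blind. Since signalling by autoactive SOBIR1 is expected to need SERK3, the straightforward reading is that the frozen inoculum works as well as the fresh.

Freezing might have changed the infection in a way that suppressed cell death nonspecifically, but the frozen GUS control collapses just as often as the fresh one. Those controls also show that the SOBIR1 and P19 mixture works in virus-infected leaves at 21°C. P19 could interfere with silencing locally, yet it arrives three weeks after inoculation and is common to all groups.

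If we switched and came to regret it, the likeliest explanation would be that the death assay had concealed weaker silencing from the frozen stock, perhaps because even a modest knockdown prevents collapse. The other measurements argue against that. SERK3 transcripts fall by about 80% with both preparations, and the plants are similarly stunted, so a practically important loss of potency would have to escape three different readouts.

The stunting does raise another possibility, which is that silenced leaves take up or express the SOBIR1 construct less well, reducing death without a direct block in signalling. That would matter for a new claim about how SOBIR1 works. Here, though, it would still be a consequence of silencing SERK3, reproduced equally by both preparations, and the transcript measurements establish the knockdown independently. Measuring SOBIR1 protein would not alter the choice of inoculum.

I would adopt the frozen aliquots for this construct under these conditions, without additional experiments first. The reduced cell death, together with the matching knockdown, shows that they reproduce the effect of fresh cultures to the resolution of this assay. That conclusion covers the storage times actually tested, and does not automatically extend to other constructs. Within those limits, I am confident that the lab can make the switch.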